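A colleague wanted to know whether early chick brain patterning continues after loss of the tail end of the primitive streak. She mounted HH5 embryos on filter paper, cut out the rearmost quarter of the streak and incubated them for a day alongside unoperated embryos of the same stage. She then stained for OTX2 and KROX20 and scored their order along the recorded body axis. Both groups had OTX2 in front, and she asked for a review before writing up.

Her scoring is sound. Marker order becomes misleading when the node and adjoining streak are removed and the cut leaves an open slot through the neural plate. Under loose confinement, the separated halves can fold, collide and protrude backwards, carrying OTX2 behind KROX20. Such explants need their edges pushed together and a close ring of burns in the membrane.

Here the wound lies at the far end of the streak, well behind the prospective brain. The node remains, and the neural plate is continuous across the midline. There are no separated brain halves and no gap between them to grow into, so ordinary filter-paper culture was the right choice.

She should finish as planned by orienting each embryo from her records, scoring the presence and order of both markers, and comparing the operated embryos with their stage-matched controls. She can conclude that coarse brain order over that day does not need the piece she removed at HH5. The experiment does not address the node, which every embryo kept.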